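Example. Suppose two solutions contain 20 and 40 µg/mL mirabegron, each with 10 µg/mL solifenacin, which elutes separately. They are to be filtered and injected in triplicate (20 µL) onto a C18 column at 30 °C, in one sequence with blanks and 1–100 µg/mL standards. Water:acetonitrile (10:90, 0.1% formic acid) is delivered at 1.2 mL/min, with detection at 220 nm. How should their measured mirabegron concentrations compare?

At a fixed injection volume, peak area is proportional to concentration while the detector remains linear. These injections deliver 0.4 and 0.8 µg of mirabegron, which are modest loads for an analytical C18 column, and both concentrations lie well within the calibration range. Solifenacin is equal in the two solutions and elutes separately, so it adds nothing to either mirabegron peak.

Instrument drift could affect the comparison. Peak area varies inversely with flow, absorbance at 220 nm depends on wavelength accuracy, and pH can shift the retention of these basic drugs. However, a constant offset affects standards and samples alike and cancels on calibration. To move the ratio from 2.0 to 1.8, the response would have to change by about 10% between injections. Within one sequence, with a controlled column temperature and a single acidified mobile phase, drift is more likely to be roughly 1% or less, and a pH change large enough to merge the peaks is improbable.

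Filtration could also remove some drug. A proportional loss would preserve the ratio, whereas a fixed loss would need to be about 3 µg/mL from each solution to raise it to 2.2. That is unlikely with a compatible membrane once the first portion of filtrate is discarded.

The measured mirabegron concentrations should therefore be close to 20 and 40 µg/mL, with the second twice the first to within a few percent. Solifenacin should read about 10 µg/mL in both.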